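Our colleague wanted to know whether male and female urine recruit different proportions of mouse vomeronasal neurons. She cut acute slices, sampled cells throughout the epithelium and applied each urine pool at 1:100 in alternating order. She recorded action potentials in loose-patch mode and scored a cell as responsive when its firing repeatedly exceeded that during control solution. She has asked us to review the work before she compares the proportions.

Most people would begin by counting the responders to each urine and comparing the proportions, and that is right here.

Diluted urine becomes a poor stimulus when the aim is to measure partial block of a sensory current under voltage clamp. It evokes only a few picoamperes at −70 mV, so a modest reduction is lost in noise. That job justifies screening for the rare apical neurons that give roughly 500 pA to 10 nM estradiol disulfate (E1050).

Our colleague, however, counted spikes. These neurons have such high input resistance that a few picoamperes can make them fire, and the spikes are readily detected in loose patch. She never needs to resolve a fraction of the underlying current. A single steroid would also tell her nothing about how broadly each urine recruits cells.

She should keep her stimuli and scoring rule. Each cell received both pools, so she should use a paired comparison of proportions that allows for cells coming from the same mouse. No new recordings are needed.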